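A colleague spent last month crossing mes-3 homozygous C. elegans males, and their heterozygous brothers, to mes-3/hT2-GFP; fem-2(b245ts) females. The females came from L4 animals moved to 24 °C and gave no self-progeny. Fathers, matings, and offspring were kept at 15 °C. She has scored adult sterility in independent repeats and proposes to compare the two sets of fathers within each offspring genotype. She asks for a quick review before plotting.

This kind of cross can miss an effect of sperm H3K27me3 when the mothers lack either mes-3/+ or fem-2(ts), since the sterility reportedly needs both. An untested rearing temperature would also make fertile offspring hard to interpret. Her mothers carry both mutations and were feminized at 24 °C, and their offspring grew at 15 °C, so neither concern applies. She should go ahead with the proposed comparison, plot each repeat, and read any consistent excess sterility as an effect of unmarked sperm in this background. No additional cross is needed.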